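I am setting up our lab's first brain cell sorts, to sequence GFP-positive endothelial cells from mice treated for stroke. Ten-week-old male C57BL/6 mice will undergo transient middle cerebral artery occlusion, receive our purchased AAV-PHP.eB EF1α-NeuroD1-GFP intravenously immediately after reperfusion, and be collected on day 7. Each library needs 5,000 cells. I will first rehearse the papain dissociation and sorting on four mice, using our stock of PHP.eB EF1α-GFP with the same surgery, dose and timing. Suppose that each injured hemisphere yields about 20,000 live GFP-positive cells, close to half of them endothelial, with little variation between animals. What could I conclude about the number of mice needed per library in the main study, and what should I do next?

What would the rehearsal give me at face value? About 20,000 × 0.5 = 10,000 GFP-positive endothelial cells per hemisphere, or 10,000 ÷ 5,000 = 2 times the requirement. That suggests one mouse per library.

Could papain, the stroke or the mouse strain undermine that estimate? Papain can clip surface markers, injury alters vector access, and PHP.eB depends on strain. However, all three are shared with the main study, so their effects are already in the count.

What isn't shared? The vector preparation and its cargo. Nominally equal doses from different suppliers can differ in potency, and GFP expressed alongside NeuroD1, whether fused or linked, may be dimmer than GFP alone.

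Can I treat NeuroD1 as a passenger in these cells? No. EF1α is broadly active, so the endothelial cells I want would express a neuronal fate-determining transcription factor for up to a week in injured tissue. It might reduce their survival, or lower the endothelial markers I sort on. I don't know that it does, but a GFP-only rehearsal cannot reveal it, and losing more than half the yield would put me below 5,000.

Doesn't the agreement among four mice reassure me? It shows that the procedure is reproducible, but none of those mice received NeuroD1.

What would I conclude, then? One mouse per library very probably suffices for the GFP control, while the number for treated mice remains unknown. Before fixing the cohort size, I would take three or four mice through the identical procedure with the purchased NeuroD1 lot, and plan from the lower end of their sorted endothelial yields. As one precaution, I would process a GFP-only mouse alongside them, comparing GFP and endothelial marker intensities to see whether cells are slipping outside the gates. I expect a lower yield with NeuroD1, with moderate confidence, but cannot say whether it will fall enough to require pooling.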